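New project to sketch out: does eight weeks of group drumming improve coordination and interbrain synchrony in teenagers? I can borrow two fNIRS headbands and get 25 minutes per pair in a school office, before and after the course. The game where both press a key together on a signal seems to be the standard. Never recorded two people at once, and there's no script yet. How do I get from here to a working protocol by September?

I'd make joint tapping the main task, since it is closer to drumming and the standard key game can be won by simply reacting to the signal. Use that game instead if comparison with published studies matters most, keeping its (RT1 + RT2)/8 win margin and reporting how often pairs race. How well racing pays varies, so check in your pilot. If you can depart from the standard, narrow the margin smoothly for fast presses and tell players only that responding fast makes it harder.

1. Start ethics, parental consent and school scheduling now. Include a waitlist or another group activity, ideally randomised, to separate drumming from practice and familiarity. With under about 25 pairs per arm, treat it as a pilot.
2. Borrow the headbands early. Check that they export raw data, run together and accept shared markers through Lab Streaming Layer or a split trigger.
3. Build the task in PsychoPy with two button boxes. Give eight beats at 120 per minute, then have pairs continue for 60 seconds, hearing either each other or only themselves through wired headphones, with hands screened.
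4. Allow seven minutes for fitting, two for practice, two for rest and ten for three blocks per condition with breaks, leaving four spare.
5. Pilot on adults, then on three or four teenage pairs in that office before summer. Analyse those recordings fully, and close the blinds because sunlight disturbs the signal.
6. Preregister tap asynchrony and wavelet coherence, comparing change between arms and checking against shuffled pairings. Use short channels if available to reduce scalp signals.

Keep the same partners, headbands and time of day at both visits.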